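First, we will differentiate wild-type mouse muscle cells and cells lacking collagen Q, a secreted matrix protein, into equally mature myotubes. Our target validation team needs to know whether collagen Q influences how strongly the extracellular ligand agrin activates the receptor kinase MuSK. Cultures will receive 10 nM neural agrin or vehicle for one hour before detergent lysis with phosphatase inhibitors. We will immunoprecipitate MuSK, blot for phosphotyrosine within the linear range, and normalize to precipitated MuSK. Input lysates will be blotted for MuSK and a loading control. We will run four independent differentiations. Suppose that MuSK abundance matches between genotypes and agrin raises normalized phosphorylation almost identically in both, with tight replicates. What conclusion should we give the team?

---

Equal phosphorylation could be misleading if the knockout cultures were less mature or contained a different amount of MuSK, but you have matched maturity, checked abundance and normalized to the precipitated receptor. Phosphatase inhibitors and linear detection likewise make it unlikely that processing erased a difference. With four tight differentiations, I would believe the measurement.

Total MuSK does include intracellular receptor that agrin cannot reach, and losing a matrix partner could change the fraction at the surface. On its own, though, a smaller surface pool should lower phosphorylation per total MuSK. But could losing the same protein also push the signal the other way? Collagen Q sits outside the cell, where it might both hold receptors at the membrane and affect agrin's access to them. Suppose wild type exposes 60 of every 100 receptors and activates a quarter of those, while the knockout exposes 30 and activates half. Each yields 15 phosphorylated receptors per 100, with identical inputs, despite a twofold difference in activation of accessible MuSK. I cannot tell from this design whether that happens, and more replicates would not separate the two possibilities.

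Tell the team that net MuSK phosphorylation is unchanged after one hour of 10 nM agrin, while activation per accessible receptor remains unknown. I am confident of that limit, although a hidden difference is only a possibility. Before they decide, label parallel unstimulated cultures with membrane-impermeable biotin, capture with streptavidin and blot for MuSK, checking that cytosolic proteins stay out of the captured material. Then report phosphorylation both overall and relative to surface MuSK for each differentiation.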